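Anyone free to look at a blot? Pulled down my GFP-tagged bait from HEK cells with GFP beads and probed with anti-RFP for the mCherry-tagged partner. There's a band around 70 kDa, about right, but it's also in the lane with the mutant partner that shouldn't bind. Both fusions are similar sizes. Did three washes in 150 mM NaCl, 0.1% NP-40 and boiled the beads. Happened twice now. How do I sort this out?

My best bet is that the mCherry partner is sticking nonspecifically, which is common with overexpression and mild washes, and boiling releases everything on the beads.

One experiment should sort it out. Run bait plus wild type, bait plus mutant, free GFP plus each partner, and bait alone, with 1 to 2% inputs. Probe for RFP, and for GFP on a duplicate blot.

- If the band appears with free GFP, the partner is sticking to the beads or tag. Spin the lysate at 16,000 g or more for 15 minutes, preclear on plain beads, and bind for just an hour at 4°C. Wash five times with 300 mM NaCl and 0.5% NP-40, moving the beads to a fresh tube for the last wash.
- If it needs both bait and partner, the mutant may retain some binding, or pair with endogenous wild-type protein if it oligomerizes. Transfect three to five times less DNA and compare pulldown relative to input and captured bait on unsaturated exposures. Bait plus free mCherry will tell you whether the tag is responsible.
- If it appears with bait alone, you are detecting something other than the partner, possibly the concentrated bait if that also runs near 70 kDa. Suspect leftover signal if you probed for GFP first, or nonspecific binding to a heavy band. Some rabbit anti-RFP antibodies also recognize EGFP in stained cells. That may not carry over to blots, but look for an anti-RFP band near 27 kDa in your free GFP lanes. Use a fresh membrane and more dilute antibody, a different anti-RFP, or an antibody against the partner itself.

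Before repeating anything, check your existing inputs if you ran them. A mutant that expresses much more strongly can give an equal band while binding far less. Sequence that plasmid too, since a mix-up would reproduce perfectly.

If tougher washes remove both bands, go back to 150 mM salt with lower expression and try the reverse pulldown on RFP beads. If wild type still never exceeds the free GFP control, this assay isn't demonstrating an interaction, and I'd try proximity labeling.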